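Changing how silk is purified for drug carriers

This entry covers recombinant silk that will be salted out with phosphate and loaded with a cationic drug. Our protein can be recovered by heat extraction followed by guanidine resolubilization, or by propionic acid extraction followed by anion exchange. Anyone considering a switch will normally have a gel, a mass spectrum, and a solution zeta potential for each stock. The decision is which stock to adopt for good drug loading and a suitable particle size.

These records all come from protein that has not yet assembled. The drug, however, meets whatever remains accessible after the chains pack together. Acid-extracted silk spared from guanidine can be less negative in solution yet give spheres about twice as negative, with doxorubicin loading approaching double. Base the decision on steps 3 and 4.

1. Record infrared or circular dichroism spectra of the soluble stocks. Match concentrations, using about 1 mg/ml for circular dichroism, because dilute silk is more disordered. Additional beta-sheet may hinder packing, and the difference can vanish from spectra of finished spheres. Nonprotein contaminants could also affect assembly.

2. Combine one volume of each stock with ten of 2 M potassium phosphate, pH 8, in the same session so that handling is comparable. Lower silk concentrations give smaller spheres but should not be expected to equalize charge.

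3. Determine the spheres' zeta potential in 10 mM NaCl and take electron micrographs. Strongly negative, porous particles are the likelier choice for high cationic loading.

4. Expose 1 mg of spheres to 1 ml of 25 µg/ml aqueous drug overnight. Calculate loading as (starting concentration − supernatant concentration) × volume / sphere mass. Test a neutral compound separately, because extra surface area should help both compounds, whereas charge favors the cation.

5. If the acid stock loads better and capacity is the priority, use it unchanged. If small, smooth spheres matter more, precipitate it with 20% ammonium sulfate, take up the pellet in 6 M guanidine thiocyanate, and dialyze into 10 mM Tris, pH 7.5. This aligns size and appearance between routes. Repeat steps 3 and 4, because matching charge and loading have not been demonstrated.

6. Repeat the loading test for every new silk or drug, since the evidence is narrow and hydrophobic binding probably contributes too. Assay release independently, since loading does not establish it.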